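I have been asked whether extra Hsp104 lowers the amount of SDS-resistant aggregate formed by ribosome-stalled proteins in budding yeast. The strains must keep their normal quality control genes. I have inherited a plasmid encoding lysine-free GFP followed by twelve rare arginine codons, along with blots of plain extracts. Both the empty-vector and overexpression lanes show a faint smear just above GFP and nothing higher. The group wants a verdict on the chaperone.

A quick verdict of "no effect" would be unfounded, because my control has no aggregate to lose. Removing lysines lets chains evade Ltn1 and acquire Rqc2's alanine-threonine (CAT) tails, but tails do not guarantee visible aggregates. Lysine-free GFP accumulates poorly, and this reporter needs proteasome inhibition plus immunoprecipitation to reveal any.

I need a carrier that stays abundant without lysines. I will use HA-tagged Protein A ZZ, changing every lysine to a yeast-preferred arginine codon and keeping the tag and junctions lysine-free. A hammerhead ribozyme and in-frame GFP will follow, with no intervening stop, so ribosomes stall at the cleaved end. The evidence is qualitative and does not separate carrier from stall trigger, so I will keep both.

First, controls with a stop before the ribozyme should give similar bands with and without lysines. Then I will clear lysates at 1,000 g for five minutes, boil in SDS and blot everything, including the stack. Only when empty-vector cells show a slow smear, distinct from the tails and absent without RQC2, will I test Hsp104.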